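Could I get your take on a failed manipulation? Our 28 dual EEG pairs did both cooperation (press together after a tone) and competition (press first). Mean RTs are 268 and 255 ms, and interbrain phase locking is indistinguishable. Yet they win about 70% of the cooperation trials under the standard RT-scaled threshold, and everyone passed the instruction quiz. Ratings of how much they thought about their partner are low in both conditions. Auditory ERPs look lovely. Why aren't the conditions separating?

Most likely, people are doing the same thing in both conditions: reacting quickly to the tone. Assuming the usual eighth of summed RTs, your tolerance is about 67 ms, wide enough to win while ignoring a partner. The shared tone also produces similar phase locking in both conditions.

Check by recomputing wins and phase locking with partners from different pairs. If those match the real pairs, the task is the problem. You can subtract each person's ERP and retest phase locking, though I wouldn't expect a rescue.

Next time, discourage racing: in the tolerance only, replace each RT below 1.6 s with (exp(RT) − 1)/2.5, in seconds. Say that responding fast is harder, withholding the formula and breakpoint. Alternatively, have pairs press together after a self-timed delay of a few seconds, with a fixed tolerance and feedback on who led. Either needs a timing-matched control and may not separate phase locking. Pilot until real pairs beat shuffled ones and partner ratings separate before recording more EEG.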